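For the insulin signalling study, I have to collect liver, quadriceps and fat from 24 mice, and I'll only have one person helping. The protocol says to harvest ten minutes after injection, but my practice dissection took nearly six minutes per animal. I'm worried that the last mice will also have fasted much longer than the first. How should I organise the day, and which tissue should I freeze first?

I'd split the study over two days of twelve mice, inject one every 15 minutes, and stagger food removal to match. Freeze liver first, then quadriceps, then fat. Liver changes fastest once circulation stops, and it's also the quickest to reach.

For a five-hour fast, remove food from 07:00 to 09:45 and inject from 12:00 to 14:45, finishing at about 15:00. Fast the mice in clean cages with water, so they can't find crumbs. If they're group housed, stagger by cage, since three cagemates will differ by only 30 minutes. Balance genotypes and saline or insulin treatment across both days and across the running order, and include day in the analysis.

In each cycle, your helper injects at minute zero, you euthanise at ten, and dissection ends at about sixteen. The next injection falls at fifteen, so your helper can give it while you finish the fat. Otherwise, they run the timers, freeze tissue and record actual times. If your approved method involves anaesthesia, allow for induction so collection still starts at ten minutes, and keep it identical throughout, because anaesthetics and CO2 can affect signalling.

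You can probably shorten the dissection considerably by taking only what you need. Cut 50 to 100 mg from the same liver lobe, one quadriceps and one gonadal fat pad, freezing each immediately with clamps cooled in liquid nitrogen or by dropping it straight in. Aim for liver within 30 to 60 seconds and everything within three minutes. Leave weighing and fine trimming out, and keep the order fixed, as a consistent delay matters more than record speed.

Label tubes the day before, and weigh the mice at food removal so you can prepare doses in advance. Rehearse one full cycle together, using a surplus carcass if available. If it still feels tight, use 20-minute intervals with eight mice on each of three days, which also gives you more room to recover from a bad injection.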